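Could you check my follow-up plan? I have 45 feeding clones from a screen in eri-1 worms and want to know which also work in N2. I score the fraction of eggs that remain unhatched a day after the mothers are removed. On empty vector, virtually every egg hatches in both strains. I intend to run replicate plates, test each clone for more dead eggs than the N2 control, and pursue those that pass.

Go ahead as planned. Moving out of an RNAi-enhanced strain needs extra care when the readout can rise or fall, because a change in knockdown depth or tissues reached may reverse a hit. Your controls already have virtually no dead eggs, so lethality can only increase. Test for that increase against N2 on empty vector, treating plates as replicates and including a known lethal clone to check the feeding. Expect some phenotypes to weaken or vanish, and record those that vanish as undetected in N2, where silencing may be insufficient.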